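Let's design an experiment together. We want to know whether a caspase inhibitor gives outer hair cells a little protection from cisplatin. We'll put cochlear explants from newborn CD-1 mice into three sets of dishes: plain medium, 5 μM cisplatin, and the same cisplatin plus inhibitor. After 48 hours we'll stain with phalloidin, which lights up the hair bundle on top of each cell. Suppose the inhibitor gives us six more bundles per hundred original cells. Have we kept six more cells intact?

You can't tell yet, because you've only looked at the roof. In these mouse explants, at this dose and time, cisplatin leaves somewhat fewer than ten outer hair cells per hundred with a bundle and no detectable body underneath. Your bundle count includes them all. That is about the size of our supposed benefit, and we can't assume the inhibitor leaves their number unchanged.

So look downstairs. Fix and permeabilize the tissue. Stain bundles with TRITC phalloidin at 1:1000. Stain bodies with rabbit anti-myosin VIIa at 1:1000, then Alexa Fluor 488 anti-rabbit at 1:500. Take the same length from the same part of each cochlea, focus down, and count a cell only if you find both parts. Do that in all three sets of dishes, controls included.

You might remember that gentamicin, at the same dose and duration in these explants, leaves only a couple of these remnants per hundred. Bundles are a fair approximation there. With cisplatin and a gap this narrow, count bundle plus body, and credit the inhibitor only if its advantage holds.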